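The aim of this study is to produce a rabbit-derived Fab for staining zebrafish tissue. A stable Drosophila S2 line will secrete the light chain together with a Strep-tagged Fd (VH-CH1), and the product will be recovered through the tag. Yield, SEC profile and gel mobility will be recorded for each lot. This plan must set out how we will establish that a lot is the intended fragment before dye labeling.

Identity will be assigned by non-reduced intact LC-MS. Certain humanized heavy chains are secreted from transient CHO cultures as disulfide-linked homodimers despite the presence of light chain, and full-length heavy-chain dimers can also form in a stable Drosophila line. Whether this rabbit Fd self-pairs is a risk that we will check. An Fd homodimer would carry the tag, weigh about 50 kDa and reduce to 25 kDa chains, so capture, SEC and gels will not count as evidence of pairing.

Before acquisition, we will calculate the Fd–light and Fd–Fd masses from the mature sequences, accounting for tags, disulfides and expected modifications. An unlabeled aliquot of each lot will be analyzed without reductant, and the deconvoluted spectrum will be searched for both values.

A lot with an Fd–Fd peak will be recorded as containing homodimer, with no exact percentage inferred from peak heights, and will be withheld. Any replacement lot will undergo the same analysis. Lots showing Fd–light alone will be reported as Fab within the detection limit and sent for labeling.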